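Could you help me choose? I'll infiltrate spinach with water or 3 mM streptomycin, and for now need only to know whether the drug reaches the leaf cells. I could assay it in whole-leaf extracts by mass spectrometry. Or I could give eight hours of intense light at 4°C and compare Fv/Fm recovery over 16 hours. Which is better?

Comparing responses with and without a blocker can bundle coupled effects together. Blocking N-type calcium channels, for example, also reduces potassium channel activity, spoiling estimates of their share of calcium entry.

Streptomycin similarly slows zeaxanthin epoxidation, apparently indirectly, as well as stopping photosystem II repair. That can happen even with control-like Fv/Fm, and may well happen after your harsher treatment.

It matters when you apportion recovery between processes, though, and you're only asking about entry. Either effect requires the drug to have arrived. An extract, meanwhile, would include drug lying between cells.

Use fluorescence. Infiltrate for an hour, apply the stress, and follow recovery at 10–20 µmol photons m⁻² s⁻¹. If treated leaves recover clearly less than controls, the drug got in, though spinach can still recover partly, possibly because uptake is incomplete.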